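How can a result repeat beautifully and still be wrong? Paired pipette recordings in rat hippocampus can find far fewer connections than voltage imaging does. The approaching pipettes possibly leak ATP and GTP, damping synapses before recording starts, so the traces look clean and the circuit looks sparse.

My other reading concerns flies, where a genetic line that lights up neurons can apparently leave their branches short, possibly by harming them. Further brains from that line just confirm the mistake. In both cases, the means of looking may have acted before the first observation.

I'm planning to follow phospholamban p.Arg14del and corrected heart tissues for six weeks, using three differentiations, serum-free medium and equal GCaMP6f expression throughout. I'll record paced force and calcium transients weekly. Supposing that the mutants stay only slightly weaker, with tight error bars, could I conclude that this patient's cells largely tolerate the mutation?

All my replicates share one means of looking, so their agreement says nothing about its effects. The sensor would accompany maturation as the fly label does, and precede my baseline as the leak might. Those cases suggest lost function, though, and here that holds only for controls, which weaken a little. Mutants gain force, probably because calcium binding spares them some injury. I could credit the patient's cells with tolerance that I had supplied.

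So I could report only a small deficit in the presence of GCaMP6f, possibly much understated, since the sensor can act as a partial therapy. I'll give both genotypes untransduced and dose-matched empty-vector arms beside the sensor arm, starting at eight tissues each. Absolute forces should distinguish mutant rescue from control impairment. I'll argue for tolerance only if the untransduced mutants also stay close to their controls.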